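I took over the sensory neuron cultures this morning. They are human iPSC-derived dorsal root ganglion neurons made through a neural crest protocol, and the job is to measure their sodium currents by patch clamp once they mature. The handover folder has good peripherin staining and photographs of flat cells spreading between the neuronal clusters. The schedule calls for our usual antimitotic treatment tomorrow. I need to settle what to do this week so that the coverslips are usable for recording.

Flat cells in trigeminal placode cultures seem to provide a signal that keeps developing neurons making CGRP. If I were maturing placodes for a release assay, I would retain those cells and test any antimitotic before trusting it. These neurons came through neural crest, though, so there are no placodes here to separate from their surroundings. That dependence has not been established for this route, and my readout is sodium current. I have no reason to rewrite the schedule.

I will give the antimitotic tomorrow at the protocol's normal dose and duration, wash it out and resume regular feeding. Letting the dividing cells spread would only make the neurons harder to reach with a pipette. Over the following days, I will check that the neurites remain intact and the cell bodies stay attached.

Once the cultures reach recording age, I will choose healthy, accessible neurons, apply our standard seal and series resistance criteria, and run the usual voltage steps. I will divide peak current by cell capacitance and summarize the values by differentiation.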